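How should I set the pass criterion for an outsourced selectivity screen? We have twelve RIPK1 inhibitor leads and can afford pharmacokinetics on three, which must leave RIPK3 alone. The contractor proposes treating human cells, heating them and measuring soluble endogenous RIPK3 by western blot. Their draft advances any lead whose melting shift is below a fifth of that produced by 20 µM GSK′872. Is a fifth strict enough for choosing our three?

No fraction will work, because the denominator will probably be indistinguishable from zero. Although GSK′872 is a potent inhibitor of isolated RIPK3, it gives no detectable thermal shift of the endogenous protein in human or mouse cells. You would be ranking noise and could spend your budget on dual inhibitors.

Rewrite the order around purified human RIPK3 kinase domain. Ask for dye-based melting curves, with each lead diluted threefold from 30 µM, and require clear stabilization by 30 µM GSK′872 for a valid plate. Add an ADP-detection assay using 10 nM RIPK3, 10 µM ATP and a four-hour incubation, with 1 µM GSK′872 as the fully inhibited baseline.

Advance your best RIPK1 inhibitors among those that neither stabilize nor inhibit RIPK3 on valid plates. Avoid mixing thermal and enzymatic values in selectivity ratios, since the apparent affinity constant from melting can exceed the IC50 more than tenfold.

The cellular evidence is limited to a few cell types. If the contractor has another ligand that works, ask to see reproducible shifts in their cells before paying.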